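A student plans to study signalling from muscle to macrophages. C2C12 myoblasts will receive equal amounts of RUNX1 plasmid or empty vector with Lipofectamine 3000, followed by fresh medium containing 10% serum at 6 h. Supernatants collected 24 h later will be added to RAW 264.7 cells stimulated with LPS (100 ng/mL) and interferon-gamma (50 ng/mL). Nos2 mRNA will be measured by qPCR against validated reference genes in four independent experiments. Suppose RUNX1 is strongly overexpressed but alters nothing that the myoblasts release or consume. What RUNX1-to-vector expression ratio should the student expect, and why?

Let's follow a myoblast first. For six hours it takes up lipid and DNA, and it may mount a stress or DNA-sensing response. We then replace the medium, removing most free complexes. Over the next day the cell consumes nutrients and releases factors, perhaps including interferon. By our premise, RUNX1 changes none of this.

Now we become the macrophage. We receive partly spent medium, stress signals and traces of transfection material, together with strong LPS and interferon-gamma stimulation. Could that background shift our Nos2 response? It could, compared with fresh medium, but both arms received the same reagent, DNA amount and handling. To move the ratio, the background must differ between them, and we have stipulated equal release and consumption.

Could leftover RUNX1 plasmid transfect us directly? After the medium change and a day in serum, little active complex should remain, and RAW 264.7 cells are difficult to transfect even deliberately. Expression in a few cells would barely move the population's Nos2 level.

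We should therefore expect a RUNX1-to-vector Nos2 ratio of about 1, or a ΔΔCt near zero. Nos2 will be strongly induced in both groups, because the macrophages experience effectively the same medium and the same stimulus.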